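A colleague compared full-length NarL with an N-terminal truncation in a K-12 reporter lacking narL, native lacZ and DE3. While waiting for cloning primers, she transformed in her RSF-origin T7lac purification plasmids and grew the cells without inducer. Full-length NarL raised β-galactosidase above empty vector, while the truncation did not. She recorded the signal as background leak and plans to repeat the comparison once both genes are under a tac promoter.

Expression from a high-copy T7lac vector can rise with IPTG, and exceed a regulator's native abundance, in a host that lacks T7 polymerase. Her leak may thus be the bottom of a usable range, which one uninduced culture could never reveal.

Before cloning, she should grow both transformants in 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, stop them at OD600 0.6, and immunoblot with total-protein normalization. Little is known about how widely this behavior holds, so that pilot is essential. If the bands respond, she can select a separate dose for each construct to equalize them and repeat the assay, including empty vector at both doses.

The truncation cannot yet be called inactive. Deleting the start of a gene can eliminate detectable protein in this setting, even when purification from a DE3 host works. She needs an antibody that recognizes both forms, and should compare them only at similar abundance. The tac constructs become worthwhile if protein is missing or fails to increase.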